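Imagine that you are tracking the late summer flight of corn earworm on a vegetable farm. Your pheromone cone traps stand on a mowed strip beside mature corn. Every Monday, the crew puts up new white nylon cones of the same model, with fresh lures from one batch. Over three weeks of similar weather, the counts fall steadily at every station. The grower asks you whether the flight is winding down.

We usually read falling catches as fewer males flying, which can mislead if the traps have darkened or disappeared behind leaves. Males seem to locate traps by brightness as well as pheromone, so a trap that loses contrast can lose catch while the flight holds steady. But notice what happens on Mondays. New white cones go up on open ground, so visibility has not been declining across these weeks. You can read the counts in the normal way. Tell the grower that the flight appears to be easing, and continue monitoring.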